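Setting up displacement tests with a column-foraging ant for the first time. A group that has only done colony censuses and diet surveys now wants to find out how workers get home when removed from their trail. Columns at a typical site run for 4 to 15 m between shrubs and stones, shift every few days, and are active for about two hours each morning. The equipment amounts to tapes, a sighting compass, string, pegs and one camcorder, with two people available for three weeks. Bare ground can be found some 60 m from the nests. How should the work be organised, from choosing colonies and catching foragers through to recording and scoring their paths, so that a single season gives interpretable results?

I would run one simple experiment well: move homebound foragers to a string grid on the bare ground and test whether they walk in the direction that would have led home.

1. Spend three days practising and choosing about six colonies whose columns point in different directions, which separates homing from attraction to something at the test site. Peg out a 20 m square with 1 m cells, keeping the strings clear of the ground.
2. Map the column each morning. Record the direct bearing and distance from capture point to nest, plus the homeward bearing, length and width of each leg if it bends.
3. Catch food carriers at the far end in individual tubes, carry them in darkness and release them centrally within five minutes. Use each ant once, noting whether she keeps her load.
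4. Alternate these with returning ants caught at the entrance. These controls have already run off their homeward distance and should search around the release point.
5. Have one person call positions every ten seconds for five minutes, staying back and changing sides, while the other draws on squared paper. Save the camcorder for close views. At six to eight ants a morning, twelve mornings gives roughly 40 per group. Rotate colonies and hold tested ants until the session ends.
6. Fix your scoring rules after the pilot. I would take headings at 1 and 2 m, and place search onset at the farthest point reached before the ant first comes 0.5 m back towards the release point. Keep whole paths, since ants from a bent column may retrace its legs even on bare ground. Before calling a sharp turn search, check whether headings after it cluster on the next leg's bearing, even if the turn comes well short of the bend.
7. Express headings relative to each ant's predicted home bearing, and report mean direction, confidence interval and fraction of home distance covered, showing each colony separately. For bent columns, also compare headings with the bearings to the bends, so that retracing isn't scored as poor homing.

Homeward runs that are absent in controls indicate path integration. If both groups just search, use the spare mornings for releases 1 to 2 m beside the column and back on it. Success beside it suggests familiar views, while success only on it suggests dependence on trail odour.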